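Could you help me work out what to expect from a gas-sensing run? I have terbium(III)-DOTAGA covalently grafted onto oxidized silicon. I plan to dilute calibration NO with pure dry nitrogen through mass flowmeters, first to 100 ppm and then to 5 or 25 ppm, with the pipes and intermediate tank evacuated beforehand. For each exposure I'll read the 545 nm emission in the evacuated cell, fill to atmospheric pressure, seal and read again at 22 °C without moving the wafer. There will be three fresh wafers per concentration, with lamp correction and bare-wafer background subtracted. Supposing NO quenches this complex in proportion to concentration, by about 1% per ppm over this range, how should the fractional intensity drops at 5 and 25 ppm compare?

The drop at 25 ppm should be about five times that at 5 ppm: roughly 25% against 5%, leaving 75% and 95% of each wafer's evacuated reading.

Because you are comparing vacuum with a full atmosphere of gas, it is reasonable to ask whether the nitrogen contributes. To do so, it would have to accept energy from excited terbium or alter its coordination. Nitrogen has no electronic states low enough to take that energy, does not compete with the chelate for the metal, and barely adsorbs at 22 °C. One atmosphere is also far too little pressure to distort the complex. The gas is dry and the lines are evacuated, so you aren't introducing appreciable water or oxygen with it either. The drop can therefore be assigned to NO.

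Calculate (I₀ − I)/I₀ for each wafer from the corrected intensities, which cancels differences in grafting density, and then average the three wafers at each concentration. The two means should fall on a line through the origin with a slope of about 0.01 per ppm.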